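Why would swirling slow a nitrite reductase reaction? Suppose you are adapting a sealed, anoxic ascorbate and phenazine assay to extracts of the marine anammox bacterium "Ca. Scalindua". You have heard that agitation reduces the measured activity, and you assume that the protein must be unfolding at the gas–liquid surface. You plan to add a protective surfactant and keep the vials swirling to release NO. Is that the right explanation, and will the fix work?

Shaken vials do give less activity than standing ones with "Ca. Kuenenia stuttgartiensis" preparations. That observation does not identify a mechanism, so surface unfolding is a conjecture and a surfactant cannot be counted on to help. What does increase Kuenenia activity is enlarging the headspace or flushing it with nitrogen, for which removal of inhibitory NO is the likely explanation. Your marine extract may share both responses, one or neither.

Begin with a shallow reaction, such as 0.3 mL sealed in a 20 mL vial. Using a single extract batch, prepare three vials to swirl and three to leave alone. Give them equal temperatures, gas volumes and protection from oxygen, and pair each group with blanks lacking extract. Determine how much nitrite has gone after two hours and after four, then subtract the appropriate blank before comparing rates.

Swirling is justified only when its advantage stands well clear of vial-to-vial variation. For a tie, a marginal gain or a loss, omit the surfactant and assay the Scalindua extract at rest.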